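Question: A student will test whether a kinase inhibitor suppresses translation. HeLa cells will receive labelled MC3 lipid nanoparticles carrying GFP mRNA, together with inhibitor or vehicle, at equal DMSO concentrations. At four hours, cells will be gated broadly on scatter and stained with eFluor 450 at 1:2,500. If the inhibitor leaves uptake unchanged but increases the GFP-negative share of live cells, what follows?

Model answer: Solvent cannot explain the difference, because DMSO is matched.

The weak point is that loss of a function is attributed to a specific action, with general injury excluded by only one test. If that test is leaky, anything that worsens injury will resemble a specific inhibitor. A drug that merely sensitises cells to the particles could thus be mistaken for a translation blocker.

These particles can rapidly generate damaged cells with low forward scatter, near-normal uptake and almost no expression. Only about half take up enough eFluor 450 to be excluded, possibly because of limited penetration, whereas propidium iodide and Annexin V identify essentially all. The student should back-gate particle-positive, GFP-negative cells onto scatter in both arms and apply those stains to unfixed samples, using non-fluorescent parallel wells if necessary. A larger low-scatter, stain-positive population indicates toxicity. Only reduced expression in the main, stain-negative population would justify going on to distinguish impaired translation from poor endosomal escape.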